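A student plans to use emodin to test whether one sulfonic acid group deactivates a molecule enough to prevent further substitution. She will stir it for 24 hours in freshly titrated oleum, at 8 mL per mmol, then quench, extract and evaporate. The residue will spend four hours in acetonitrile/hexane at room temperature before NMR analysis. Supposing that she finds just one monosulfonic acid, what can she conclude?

Most readers would first suspect spent reagent, but the oleum is freshly assayed and in large excess. The weaker link is the interval between the event of interest and its measurement. Unless a workup halts every reaction, the analysis includes whatever happened afterwards, with too little of the original species and too much of their successors. Thus the protein partners SpyCatcher and SpyTag can apparently keep joining after being boiled in detergent, possibly through refolding. A stored sample then credits the timed reaction with bonds made later.

In this case, the original species are whatever sulfonic acids leave the oleum. Sulfonation is reversible, and residual acid and water presumably remove groups during the wait. Her spectrum will understate the extent of substitution, and she could attribute to deactivation a selectivity that arose after the quench.

Emodin does in fact form di- and trisulfonated products in oleum. Within about three hours in acetonitrile/hexane at room temperature, they lose all their additional groups, and no disulfonated isomer remains to betray them. She may conclude that the whole procedure is a selective preparation of one monosulfonic acid, but not that sulfonation stops there. To address her question, she should record a spectrum immediately after workup, noting the time since the quench, and others after one and three hours of stirring. She should sample both layers and any solid, divide each resolved integral by its proton count, and compare the amounts against an internal standard. Even the earliest spectrum should be reported as a lower limit on polysulfonation in the oleum.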